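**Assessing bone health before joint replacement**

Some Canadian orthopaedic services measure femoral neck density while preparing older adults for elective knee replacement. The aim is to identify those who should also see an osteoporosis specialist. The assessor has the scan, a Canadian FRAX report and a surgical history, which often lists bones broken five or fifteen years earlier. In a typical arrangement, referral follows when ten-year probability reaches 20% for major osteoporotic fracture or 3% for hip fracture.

Scale the reported probabilities to the fracture history before deciding on referral. After two or more fractures, multiply major fracture probability by 1.3 and hip probability by 1.7. After a single clinical vertebral fracture, apply only the 1.3. Any other single fracture, even of the hip, leaves both unchanged. The 1.3 is never applied twice.

Marking prior fracture as "yes" is necessary, but it conveys neither site nor number, and bone density does not make up the difference. Thus a candidate with old pelvic, forearm and humeral fractures, reported at 14% and 2.1%, is better described by 18.2% and 3.6%, and qualifies through hip risk.

Only clinically diagnosed low-trauma fractures count, and those of the skull, neck, hands, ankles and feet are excluded. Patients must be 40 or older, and any fracture within two years of the scan calls for a separate recency adjustment.

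Support is limited to Canadian FRAX with bone density, comes mainly from women and lacks external validation. The hip factor is especially approximate, so referrals should show both sets of figures.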